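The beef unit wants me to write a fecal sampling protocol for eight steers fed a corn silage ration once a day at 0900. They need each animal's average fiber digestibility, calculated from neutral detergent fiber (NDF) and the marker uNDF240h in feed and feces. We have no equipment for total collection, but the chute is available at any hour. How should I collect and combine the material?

These estimates come from comparing fiber with an indigestible marker before and after passage through the animal. On a dry matter basis, NDF digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)]. My samples therefore need to represent the whole day's fecal ratio of NDF to marker.

That ratio can cycle in dairy cows fed a dry mixed ration once each morning, so sampling within four hours of feeding can underestimate digestibility. I do not know whether steers on silage do the same. If they do, repeated visits at one hour would preserve the error. The eight-hour shortcut for cows has thin support, and silage might shift it.

Evenly spread sampling spares me from guessing. Before adopting any single hour, I would compare it with all-day pools in four to six steers, looking for small differences of mixed sign. For this protocol, I will specify collection every 2 hours for 72 hours, with equal portions combined into three daily composites per steer and the three results averaged.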